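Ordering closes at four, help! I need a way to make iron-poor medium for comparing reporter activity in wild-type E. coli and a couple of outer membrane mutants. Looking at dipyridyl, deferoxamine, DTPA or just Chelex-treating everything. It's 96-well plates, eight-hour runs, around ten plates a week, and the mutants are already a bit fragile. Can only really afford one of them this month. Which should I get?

Get 2,2'-dipyridyl. It is cheap, reliably induces Fur-regulated promoters in E. coli, and a few grams will last you ages. It also crosses membranes readily, so its entry should depend relatively little on your outer membrane mutations.

DTPA is the one I would avoid, because it also binds the calcium and magnesium that stabilize the outer membrane. Deferoxamine is more selective for ferric iron and makes a good later cross-check, but it costs more and E. coli can use its iron complex weakly. Chelex is better when you need a defined medium without a chelator in it, but it means adding back other metals and fighting trace contamination at ten plates a week.

Make a 100 mM stock in ethanol or DMSO, which is 15.6 mg per mL, and keep aliquots dark at minus 20 °C. On the first plate, run every strain at 0, 50, 100, 150, 200 and 300 µM with matched solvent. Expect to use around 150 to 200 µM in LB, and often 50 to 100 µM in minimal medium. Choose the lowest dose that gives clear induction while your weakest mutant still grows reasonably, and use that for all strains.

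Dipyridyl binds other metals too, so include a rescue control with fresh ferrous sulfate at about 100 µM. The iron complex is red, so give those wells their own cell-free blanks and watch for absorption of your reporter signal. Normalize to OD and compare at similar densities, since the mutants may slow down more. If any lacks TolC, expect that it may need a lower dose.

If even low doses hurt the mutants, grow them to early exponential phase before adding it, or use M9 with no added iron and just a little dipyridyl. Preparing one large batch of medium will help keep the background iron steady between plates.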